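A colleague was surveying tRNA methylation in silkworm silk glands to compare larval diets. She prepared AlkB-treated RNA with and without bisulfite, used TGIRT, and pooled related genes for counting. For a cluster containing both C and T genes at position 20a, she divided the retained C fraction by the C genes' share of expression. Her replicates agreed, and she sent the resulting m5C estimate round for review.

Dividing by the C share is the standard dilution correction, but it wrongly assumes here that U transcripts cannot contribute C reads. A modified uridine at 20a, probably acp3U, persists through AlkB and is frequently miscopied by TGIRT. Such errors replicate well, and division amplifies them.

She should identify each read's gene without using 20a. From the library lacking bisulfite, she should multiply the U transcripts' share by their rate of reading C. That product approximates the retention expected with no m5C. Unless her uncorrected value clearly exceeds it, or independently identified C transcripts resist conversion, she should withdraw the estimate.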